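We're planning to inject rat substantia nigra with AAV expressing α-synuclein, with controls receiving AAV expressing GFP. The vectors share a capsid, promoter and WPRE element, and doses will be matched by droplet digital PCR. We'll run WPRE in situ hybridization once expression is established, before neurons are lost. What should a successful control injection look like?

You're reading delivery from something the cells manufacture, using a different construct in each group. That can deceive when one construct's product is handled differently, because the signal then changes even though delivery hasn't.

The recognized case with this probe involves a control transcript that has no open reading frame. Such RNA gives weak puncta, probably because it remains in the nucleus or decays quickly, and a sound injection can look underdosed beside the filled cells of a coding vector.

Your control, though, encodes GFP. Both transcripts have an open reading frame and are translated, so the condition behind that problem is absent. Expect cell-filling signal across the injected nigra, broadly resembling the α-synuclein group. Run your normal check of intensity and placement, and treat an unusually faint control as you would any faint animal, as a possible injection or staining failure.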